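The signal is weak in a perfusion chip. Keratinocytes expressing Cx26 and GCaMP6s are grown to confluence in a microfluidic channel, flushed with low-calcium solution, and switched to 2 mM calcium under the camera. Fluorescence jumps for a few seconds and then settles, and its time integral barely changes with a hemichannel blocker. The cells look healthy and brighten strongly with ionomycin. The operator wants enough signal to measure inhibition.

The usual remedy is to flush with even less calcium to open more channels, but this can suppress the largest part of the signal. A full response contains an early spike and a broad wave peaking at 2–3 minutes. The wave contributes most of the integral and can be lost after equilibration at 20 µM. Depletion of internal stores is a possible, unproven explanation.

Take a fresh chip and equilibrate it in 60 µM calcium for 15 minutes at room temperature, making sure that no calcium-free rinse remains in the tubing. Record a 20-second baseline, switch to 2 mM, and follow the cells for ten minutes. Check that the solution exchanges fully, because the wave also needs a final concentration above roughly 0.5 mM.

Look for both phases without blocker before interpreting any inhibition. Support for the lower limit is slim, so run separate chips at several starting concentrations, with and without 100 µM flufenamic acid, and retain the setting with the clearest contrast. This advice may not apply to cells that never produce a delayed wave.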